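Neuroscientists inject tracers to learn where nerve cells send their fibers. In young mice, they often mark cortical cells that reach lower brain regions and assume that the rest connect within the forebrain. Small injections miss the oldest cells, though, which get misclassified. The remedy is to identify the second class with a label of its own.

Any census that relies on a tag will shortchange the groups that the tag reaches poorly.

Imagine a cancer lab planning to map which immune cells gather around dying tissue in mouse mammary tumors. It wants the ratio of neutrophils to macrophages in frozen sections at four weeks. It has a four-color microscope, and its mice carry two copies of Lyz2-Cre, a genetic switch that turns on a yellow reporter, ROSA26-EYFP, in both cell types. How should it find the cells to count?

Starting from the yellow cells would repeat the tracer mistake. Dark immune cells would be lumped with the surrounding tissue, and whichever type was labeled less would seem scarcer than it is.

Here that is likely to be the neutrophils. Although 60–80% glow in healthy blood, only about a fifth may do so in a mammary tumor, compared with half of the macrophages, even with both copies of the switch. Equal numbers would then look like two neutrophils for every five macrophages. The reason is unknown, and laboratories do not all find the same thing.

The lab should identify both types with antibodies, such as Ly6G for neutrophils and F4/80 for macrophages, and take its ratio from those counts. It should then check what fraction of each is yellow, using tumors from mice without Cre to define background.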